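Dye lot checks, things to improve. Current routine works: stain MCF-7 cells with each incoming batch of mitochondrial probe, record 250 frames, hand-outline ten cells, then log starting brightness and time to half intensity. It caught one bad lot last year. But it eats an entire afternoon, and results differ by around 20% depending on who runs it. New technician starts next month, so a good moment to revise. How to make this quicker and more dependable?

Automate the analysis first, since hand-outlining probably accounts for much of both the time and the variation.

1. Write a Fiji macro that subtracts background, rethresholds mitochondria in every frame (they move and dim), and reports their starting brightness and half-time across three fields. Plot whole-cell intensity alongside. If it rises or fades more slowly, dye may be leaking into the ER, so check that late masks contain only mitochondria. Log haze and swelling separately.
2. Run a frozen aliquot of a good lot alongside, and report ratios to cancel daily variation.
3. Fix the seeding density, dye concentration, staining time and microscope preset. Focus on a neighbouring field to avoid prebleaching.
4. Stop recording shortly after good lots normally reach half their mitochondrial intensity.
5. Set pass limits from repeated good-lot runs, starting around 80 to 120% of reference.

Before switching, confirm that the macro flags last year's bad lot, then have the new technician and a colleague independently test one batch, aiming for agreement within 10%.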